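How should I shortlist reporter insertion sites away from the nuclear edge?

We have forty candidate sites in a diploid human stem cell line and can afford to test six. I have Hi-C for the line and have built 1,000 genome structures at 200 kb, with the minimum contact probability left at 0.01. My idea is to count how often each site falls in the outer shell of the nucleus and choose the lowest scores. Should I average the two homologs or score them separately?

Average them unless your data distinguish the homologs. First, though, rebuild the structures with an interchromosomal cutoff near 0.002, because that could change which six sites you choose.

Your score depends on where whole chromosomes sit. They are placed by a huge number of individually rare contacts with other chromosomes, most of which your setting excludes. Losing them distorts radial positions and blurs A/B segregation. Moving to 0.008 will not be enough.

1. Set the two cutoffs separately, and lower the one between chromosomes to 0.002. The expected number of structures carrying a contact is population size times probability, here 1,000 × 0.002 = 2. Keep these contacts even though two sounds negligible.
2. Work downward in stages, for example through 0.02, 0.01, 0.004 and 0.002 after fitting the stronger contacts. At every level, repeat contact assignment and coordinate optimization until they converge. Don't quit early because violations are low, as excluded contacts cannot be violated.
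3. Run independent replicates, and compare radial profiles and compartment segregation over the final levels. Shifts larger than the replicate spread mean that the cutoff still influences your answer.
4. Test the positions against lamin DamID, TSA-seq or imaging that you did not fit. Believable folding does not establish correct placement.
5. If the library has few interchromosomal contacts, add DamID and FISH restraints if you can. DamID is also worth adding if the nuclei are flat, where Hi-C alone may predict lamina association poorly.

The 0.002 figure rests on idealized simulations with one program, and neither lower cutoffs nor ligation noise has been assessed there. For different software, bin sizes or population sizes, treat one population as truth, simulate its contact map and rebuild it three times at each of several cutoffs. Use one that recovers the known radial profiles.

Then calculate your shell scores, favoring sites that stay interior across replicates.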